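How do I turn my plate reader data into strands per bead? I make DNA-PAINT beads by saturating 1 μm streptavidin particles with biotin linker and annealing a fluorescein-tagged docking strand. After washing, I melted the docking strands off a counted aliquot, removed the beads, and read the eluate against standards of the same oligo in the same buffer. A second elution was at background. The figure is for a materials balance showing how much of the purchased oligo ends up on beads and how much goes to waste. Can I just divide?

Yes, divide. Subtract the blank, convert fluorescence to concentration with your standard curve, and calculate strands per bead as concentration × eluate volume × Avogadro's number ÷ bead count. Use mol/L and liters, and include any dilution factor.

You may have heard that bulk numbers mislead for this kind of bead. That happens when they are used to predict imager binding, because the sites imagers can use may be a thousandfold fewer than nominal capacity. For that purpose, people need whole-bead event counts interpreted through a kinetic simulation.

Your figure is going into a materials balance, however. Every strand on a bead came out of your purchased stock, whether it was exposed or buried, and your assay counts both. An imaging count does not measure total loading and would leave DNA unaccounted for.

Make sure the readings lie within the linear range, and keep the pH matched because fluorescein is sensitive to it. Then check that eluate, supernatant and washes add up to about what you put in. Report the mean and spread of replicate aliquots as total docking strands per bead.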